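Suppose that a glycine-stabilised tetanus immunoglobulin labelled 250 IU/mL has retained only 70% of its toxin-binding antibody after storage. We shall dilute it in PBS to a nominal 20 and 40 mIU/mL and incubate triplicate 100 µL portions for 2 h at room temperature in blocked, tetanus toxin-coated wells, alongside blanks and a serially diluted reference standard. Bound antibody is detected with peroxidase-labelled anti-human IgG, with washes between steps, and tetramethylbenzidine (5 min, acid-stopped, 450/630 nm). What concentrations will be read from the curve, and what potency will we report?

Let's put the dilutions on the board first. Going from a labelled 250 IU/mL to 20 and 40 mIU/mL means diluting 12,500-fold and 6,250-fold. If the product started at its labelled potency and 70% still binds toxin, those tubes contain 14 and 28 mIU/mL of active antibody. Now we ask whether anything makes them read differently from the standard.

Could glycine interfere? A typical formulation contains roughly 0.3 M, which falls to about 25–50 µM after dilution. That is far too little to shift the pH of PBS or disturb binding, and it is washed away before the conjugate arrives.

Could we lose antibody to the tubes in plain PBS? The specific antibody is very dilute, but it travels with much more unrelated IgG. Assuming a usual stock of roughly 100–160 mg/mL, we still have about 8–25 µg/mL of total protein competing for the plastic. In ordinary polypropylene tubes, we might lose a few per cent to around a tenth, which is small beside a 30% drop.

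Could the damaged antibody still give signal, since anti-human IgG may recognise it? It would first have to stay in the well. IgG that no longer binds toxin should wash out of blocked wells, and although aggregates can be sticky, they would need to supply over 40% as much signal as the active antibody to hide the loss. That is unlikely at these dilutions.

We therefore expect to read about 14 and 28 mIU/mL, provided the standards bracket those values. Multiplying each by its dilution factor gives the same result, so we report about 175 IU/mL, or 70% of the label claim, as toxin-binding potency by ELISA. Any original overfill in potency would raise these figures proportionally.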